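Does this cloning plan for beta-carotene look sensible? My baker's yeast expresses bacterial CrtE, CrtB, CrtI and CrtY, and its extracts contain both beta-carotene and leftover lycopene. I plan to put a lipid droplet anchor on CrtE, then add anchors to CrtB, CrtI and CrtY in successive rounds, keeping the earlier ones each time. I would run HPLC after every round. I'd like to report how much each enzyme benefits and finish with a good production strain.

Your series could wrongly label CrtY a poor target when it may be the best one. It would arrive on droplets already carrying three other fusions, and anchored proteins appear to compete for that space. Each change in titer would mix the new fusion's benefit, any damage to that enzyme, and displacement of the earlier ones. Your final strain might beat the parent and still make far less than a single fusion would.

Build every first-round strain directly from the parent, with one anchor each.

Start by ranking substrates for oil preference. Lycopene and phytoene are both very hydrophobic, which puts CrtY and CrtI ahead of the enzymes using charged diphosphates. To refine the order, subtract each substrate's solvation free energy in water from that in triacylglycerol, accounting for ionization at cytosolic pH. More negative values rank higher. Given your leftover lycopene, I'd begin with CrtY.

Next, make anchors for both orientations by trimming one arm from a droplet protein's hydrophobic hairpin. Don't cut away the hinge containing proline and positive residues, or your protein will remain in the cytosol. Use whichever enzyme terminus accepts a fusion.

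Compare the parent with inward CrtY, outward CrtY and outward CrtE, where outward means facing the cytosol. Skip inward CrtE, since losing access to soluble substrates can shut production down. If you can afford more strains, try CrtI alone.

Look for droplet localization under the microscope, then run a proteinase K digest and blot on gently lysed cells. Outward enzymes should be degraded, while survival supports an inward orientation.

Finally, combine only the fusions that helped, and run them against your best single fusion as well as the parent. Blot the proteins from single and combined strains. Weaker bands in the combination suggest crowding, especially if feeding oleic acid to enlarge the droplets brings back some yield.

Only a few pathways have been examined, and some labs find that combinations do just as well or slightly better. That last comparison will tell you which applies to yours.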